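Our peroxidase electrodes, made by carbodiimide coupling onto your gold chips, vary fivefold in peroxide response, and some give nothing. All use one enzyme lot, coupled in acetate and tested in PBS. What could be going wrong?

The likeliest cause is the acetate, if it is present during activation. Its carboxyl groups vastly outnumber those on the surface and consume the EDC, leaving mostly adsorbed enzyme that washes off unevenly in PBS. Activate instead in 50 mM MES at pH 5.5 to 6, with 200 mM EDC and 50 mM NHS, for 15 minutes. Dissolve the EDC just before use, and replace it if it has become damp. Rinse briefly and immediately add enzyme at about 1 mg/mL for one to two hours.

If you use acetate only for the enzyme step, that is normal practice, but coupling may still be marginal. Horseradish peroxidase has few accessible lysines, so try 10 mM phosphate at pH 7, where they are more reactive. Desalt first if the stock contains Tris or ammonium sulfate.

Next comes an uneven carboxyl monolayer. If you prepare this yourself, clean the gold with UV/ozone, rinse with ethanol and immerse straight away in 1 mM thiol overnight. Mercaptopropionic acid allows faster electron transfer, while longer chains give more stable layers.

The enzyme may also be attached but poorly connected, since direct electron transfer to glycosylated peroxidase is slow and sensitive to orientation. A mediator usually cures this.

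To tell these apart, put a drop of TMB/peroxide substrate on well-rinsed good and dead chips, plus one prepared without EDC. Little colour on the dead chip means missing or inactive enzyme. Strong colour points to electron transfer or a bad contact, so check continuity and retest with 1 mM fresh hydroquinone and 0.1 mM peroxide at about −0.1 V against Ag/AgCl. If the control without EDC matches your good chip, adsorption accounts for the activity. Use azide-free PBS and freshly diluted peroxide, as azide inhibits the enzyme and millimolar peroxide can inactivate it.

If coupling remains erratic across three or four chips, attach periodate-oxidised peroxidase to a cysteamine layer, which uses its sugars and avoids relying on lysines.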